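A microbiologist would naturally assume that a dark patch in a culture well is biofilm. Yet after viruses kill some of the cells, mutants with no biofilm matrix can form dark clumps too, making a defective strain look competent. A stain for matrix helps tell them apart.

In general, a silhouette shows that something is there, while leaving its composition open.

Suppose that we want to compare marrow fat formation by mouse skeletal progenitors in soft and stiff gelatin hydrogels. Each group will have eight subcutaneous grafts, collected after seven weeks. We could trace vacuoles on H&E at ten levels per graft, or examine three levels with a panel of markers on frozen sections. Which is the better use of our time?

Match the parts before choosing.

| Culture well | Graft |
|---|---|
| Dark patch | Clear vacuole |
| True biofilm | Adipocyte |
| Matrix-free clump | Possible gel pocket |
| Matrix stain | Fat markers |

Tracing more levels would only measure the ambiguous objects more precisely. In Matrigel, apparent fat can be entirely false, probably because gel persists. Gelatin may behave similarly, and if one formulation lingers longer, it could wrongly seem to favour fat.

Choose the panel, and make sure that it includes perilipin and Oil Red O, each with a fat-containing control. A vacuole counts as an adipocyte when it has a perilipin rim supported by lipid staining. If both are negative, record a non-adipocytic space. Keep a section for inspecting the crowded cavities as well, since inflammation can resemble marrow until you look for blood precursors, megakaryocytes and sinusoids.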